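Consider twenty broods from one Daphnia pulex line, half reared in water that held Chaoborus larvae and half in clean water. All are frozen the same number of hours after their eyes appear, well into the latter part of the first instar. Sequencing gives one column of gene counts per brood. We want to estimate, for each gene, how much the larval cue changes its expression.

A brood's RNA reflects its treatment T, coded 0 or 1, and its progress p through the molt cycle, which age does not fix. Locally,

log expression = a + bT + cp + noise.

Subtracting the group averages gives

expected difference = b + c × (mean treated p − mean control p).

We want b, but the second term can be larger. For a gene rising before the molt, c is positive, so lagging treated broods mimic repression. Replication shrinks noise while leaving a systematic lag intact.

Removing that term requires measuring p. Since kkv and nvd1 both increase from postmolt to premolt, the first principal component of their variance-stabilized counts supplies a proxy, called phase.

A straight line is credible only over a short stretch of the cycle. Hence we identify sub-stages from expression clusters and these markers, and compare within those where both treatments are replicated. There, a likelihood-ratio test between the count models `~ phase + T` and `~ phase` tests b.

Two limits follow. Without overlapping phases, b and c cannot be reliably distinguished. Also, b omits effects transmitted through p, so questions about timing require phase as the response.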